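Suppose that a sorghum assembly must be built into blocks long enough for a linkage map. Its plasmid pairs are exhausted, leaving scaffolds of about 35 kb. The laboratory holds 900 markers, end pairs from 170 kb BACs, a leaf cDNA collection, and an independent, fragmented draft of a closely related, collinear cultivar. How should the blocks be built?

Begin by comparing the reach of each connection with the size of the things connected. Where connections pass over several units, adjacent units may never be tied together. They form interwoven series, each recording the others' contents as empty space.

These BACs reach across nearly five scaffolds. Used next, they would probably give overlong blocks with neighbours missing, as they do in rice, however plentiful the ends appear.

The middle distances should be linked first, and the other cultivar's draft can serve because its breaks should mostly fall elsewhere. Chain high-quality alignments into unique anchors, and join scaffolds lying consecutively on one draft scaffold, with two pieces of evidence each. Take only order, orientation and rough spacing, keeping your own bases. Add the BACs afterwards. Since the evidence for this procedure comes from rice, check total span against sorghum's genome size before anchoring.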